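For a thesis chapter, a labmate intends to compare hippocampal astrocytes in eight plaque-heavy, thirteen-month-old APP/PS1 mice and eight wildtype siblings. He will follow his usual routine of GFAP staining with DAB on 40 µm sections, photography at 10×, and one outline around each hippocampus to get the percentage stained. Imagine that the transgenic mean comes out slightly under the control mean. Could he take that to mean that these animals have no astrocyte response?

One percentage for a whole region can hide a gain in some parts and a loss in others. Where mice have abundant plaques, large GFAP-positive clusters can occupy more of the hippocampus even though total coverage is below wildtype. Likewise, the cornu ammonis can lose coverage while its stratum lacunosum-moleculare gains it. His routine would detect neither increase, so he could not draw that conclusion.

Nor would the low mean prove that astrocytes lose GFAP away from plaques, since darker control staining could also produce it. Higher totals are more usual in APP/PS1 mice, and outcomes differ between labs, so he needs to test the pattern on his own slides.

He should begin with sections from both genotypes stained in the same run, seven or eight per animal between bregma −1.34 and −3.80 mm, with their identities hidden. To his hippocampal outline he should add the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. One threshold, held constant over the cohort's 8-bit images, gives total coverage for each.

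The most important addition comes next. He should use Analyze Particles in ImageJ to clear that same mask of everything smaller than 1400 µm², then express what remains as a percentage of each outline. Every mouse should contribute one total and one clustered value per region.

He should then try three closely spaced thresholds, each with cutoffs of 700, 1400 and 2800 µm². If the groups swap order, he should lay the masks over the photographs and try improving the segmentation or staining before interpreting either number. Controls also contain objects that pass the filter, so the term "plaque-associated" must wait for an amyloid co-stain.

If neither measure separates the groups, he should confirm the plaque burden and whether eight mice per group is enough. If clustered coverage is dependably higher, the chapter should present both measures as evidence of focal astrogliosis.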